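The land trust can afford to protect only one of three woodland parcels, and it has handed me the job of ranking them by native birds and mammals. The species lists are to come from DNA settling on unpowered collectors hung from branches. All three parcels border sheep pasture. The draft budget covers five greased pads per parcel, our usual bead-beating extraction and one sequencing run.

A name reaches one of these lists only after an animal sheds material, the air carries it to a collector, and its DNA survives extraction and amplifies. Grease is meant to help with capture, but it may hinder the later steps. With short, patchy lists, my ranking could be mostly luck.

My main change is therefore to buy dry sterile cotton gauze and DNeasy Blood & Tissue as a pair, and to lyse each piece whole for an hour without beads. I would expect roughly double the taxa that paraffin gauze gives, though a different kit could erase most of that gain. Adhesive plate seals are no alternative, given their stubborn non-specific bands. Support for this pairing is limited, so I will check it locally against equal-sized greased pads, with kits randomised.

Five collectors would miss a great deal. I will hang sixteen per parcel for two days and run both general vertebrate primers and mammal primers with a human blocker. After setting aside sheep and other non-native animals, I will compare accumulation curves at equal effort. If they are still climbing, I will sample more before recommending a parcel, and I will not call any undetected species absent.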